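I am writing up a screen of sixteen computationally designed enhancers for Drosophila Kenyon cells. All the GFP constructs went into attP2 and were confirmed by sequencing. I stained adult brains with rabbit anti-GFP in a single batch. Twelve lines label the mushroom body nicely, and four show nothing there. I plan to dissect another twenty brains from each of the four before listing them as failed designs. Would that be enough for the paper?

Your only way of seeing Kenyon cells is the reporter under test. If those four lines have lost the cells or changed their identity, a functional enhancer could look equally blank. Sequencing, attP2 and more GFP-only brains cannot exclude that.

Instead, co-stain about ten age-matched brains per line with mouse anti-Dachshund and your rabbit anti-GFP, using spectrally separate secondaries. Include a positive line to define normal intensity and cluster size. Find the Kenyon cell bodies anatomically, since other neurons also express Dachshund, and image their full depth.

Normal Dachshund without GFP supports no detectable activity at that age. If both are missing, report the line as inconclusive. Dachshund elsewhere in that brain argues against a failed stain, whereas none anywhere means you should restain. Marker loss proves neither cell death nor that the enhancer caused it, so follow up with a second marker and an independent transformant.

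List active, inactive and inconclusive lines separately with brain counts, and keep all sixteen in the denominator of your success rate.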